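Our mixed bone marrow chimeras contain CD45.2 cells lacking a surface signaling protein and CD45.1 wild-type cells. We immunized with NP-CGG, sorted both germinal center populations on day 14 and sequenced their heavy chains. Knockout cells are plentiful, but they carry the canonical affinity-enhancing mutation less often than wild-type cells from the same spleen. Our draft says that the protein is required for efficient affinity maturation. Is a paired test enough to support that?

A paired test shows that the populations differ, but your wild-type cells may have become unusually well selected. Strong competitors could deprive them of help, leaving mainly their high-affinity members. That mechanism is unproven, and evidence for such shifts rests on one receptor, so test for one directly.

Build knockout:CD45.1 and wild-type littermate:CD45.1 chimeras together in similar numbers. Keep the reference marrow, allotype arrangement, ratio, dose and immunization identical.

Calculate mutation frequency separately for each population in each mouse. Call the means M for knockout, Rm for its partner, W for littermate and Rw for its partner. Confirm that W resembles Rw, then estimate M − W and Rm − Rw with confidence intervals. Treat mice as replicates and cohorts as blocks.

A negative M − W supports impairment under competition. A positive Rm − Rw means that wild-type gain contributes to your apparent defect. The corrected gap, (M − Rm) − (W − Rw), looks the same either way. Call the reference stable only if its interval excludes a meaningful share of that gap.

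For now, write that knockout cells carry the mutation less often than their wild-type competitors.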